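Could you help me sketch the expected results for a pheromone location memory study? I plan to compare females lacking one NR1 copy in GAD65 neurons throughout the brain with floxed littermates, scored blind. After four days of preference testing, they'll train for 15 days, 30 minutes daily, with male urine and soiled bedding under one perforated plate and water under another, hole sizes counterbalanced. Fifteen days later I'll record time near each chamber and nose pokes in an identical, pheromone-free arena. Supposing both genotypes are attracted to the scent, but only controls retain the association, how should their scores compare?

The plates' hole sizes deserve a look, because a mouse may poke more at one size regardless of what was underneath, which could pass for memory. That would require the same size to be consistently paired with the male scent. You have counterbalanced them, so within each genotype any such preference should average out while a learned association will not.

At the delayed test, controls should spend more time near the formerly scented chamber than near the water chamber, and direct more nose pokes at its plate. Mutants should divide both measures about equally. If you express each as scent side divided by scent plus water sides, controls should sit above 0.5 and mutants should scatter around it. The size of the control preference can't be predicted from the design, though it will probably be weaker than their response to the scent itself.

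Your sketch therefore needs two panels. With scent present, both genotypes favour the male side. Fifteen days after training, with scent absent, only controls do. Total pokes and exploration need not differ, since the prediction concerns where the animals direct them.

Test the genotype-by-chamber interaction, or compare preference indices directly between genotypes, with the mouse as the unit. Intact attraction alongside a lost delayed preference would indicate that the mutants detect and approach male cues but have impaired long-term memory for their location.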